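To judge DNA-based predictions of an animal's breeding value, geneticists estimate their genetic correlation with the actual trait. In theory the predictions are wholly heritable, which invites fixing their residual variance at zero. In practice they can carry noise, probably from pedigree and genotype errors, and calling that noise genetic should shrink the correlation. More generally, an idealization written into a model displaces its error onto the estimate of interest.

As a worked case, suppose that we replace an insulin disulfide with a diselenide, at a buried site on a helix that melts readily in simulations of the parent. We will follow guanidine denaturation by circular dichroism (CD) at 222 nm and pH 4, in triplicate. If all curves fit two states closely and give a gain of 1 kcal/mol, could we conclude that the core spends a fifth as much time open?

Perfect cooperativity is the idealization here, as perfect heritability is for the breeder. The readily melting helix supplies the behaviour that the model denies, and the unfolding energy receives the error. This time the likely direction is upward, since CD counts a steadied helix whether or not the core benefits. Close fits offer no reassurance, because overlapping transitions can blend into one smooth curve. That also makes simply freeing the assumption less useful than it is for the breeder.

The conclusion would therefore be unsafe. Stabilizing a labile helix can make CD greatly overstate the global gain, probably through such blending. On limited evidence, core exchange may slow nearer 1.3-fold than fivefold. Measure it in both proteins under matched conditions, to about 5% precision, and base the global claim on the most protected amides. Use early one-dimensional spectra to seek larger effects beside the diselenide, and report those as local.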